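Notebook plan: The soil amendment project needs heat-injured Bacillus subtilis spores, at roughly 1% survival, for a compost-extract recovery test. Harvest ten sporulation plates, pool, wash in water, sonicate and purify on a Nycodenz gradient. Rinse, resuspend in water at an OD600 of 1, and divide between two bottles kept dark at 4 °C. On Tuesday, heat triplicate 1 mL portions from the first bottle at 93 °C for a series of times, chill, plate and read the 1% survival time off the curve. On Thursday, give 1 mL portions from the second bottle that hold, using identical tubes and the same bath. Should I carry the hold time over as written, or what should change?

The weak point in any transferred heat dose is that survival falls roughly logarithmically, so small differences between days are magnified. At two logs of kill, a 10% change in inactivation rate moves survival to about 0.6% or 1.6%. That still meets a target of roughly 1%, so an objection needs to involve something substantial.

The preparation offers little. Residual Nycodenz could alter the heating medium, but it is nonionic, is rinsed out, and would be shared equally between bottles. Sonication could damage some spores, and plates differ in the resistance of their crop, but pooling and purification precede the split, so Tuesday's curve includes both effects. Debris that might supply germinants is largely removed by the washes and gradient.

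Storage is the real difference between the samples. Spore resistance can shift with maturation, but two further days in cold, dark water give clean, dormant spores little opportunity to change. Bottle walls can adsorb spores, and spores settle, but at an OD600 of 1 wall losses should be minor, and ordinary resuspension deals with settling. The second bottle also escapes Tuesday's handling.

The tubes contribute a warm-up lag, which would matter if Thursday's treatment were scaled up. Here volume, tubes, density and bath all match, so the lag is already built into the measured time. Heat activation may put a shoulder on the curve, but reading the time directly avoids extrapolating through it. Compost extract may change how many injured spores form colonies, but that is the effect under test and does not alter the dose delivered.

Carry the hold time over as written. The calibration uses the same spore population under the same heating conditions only two days earlier, and I am confident it will give survival close enough to 1% for this test.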